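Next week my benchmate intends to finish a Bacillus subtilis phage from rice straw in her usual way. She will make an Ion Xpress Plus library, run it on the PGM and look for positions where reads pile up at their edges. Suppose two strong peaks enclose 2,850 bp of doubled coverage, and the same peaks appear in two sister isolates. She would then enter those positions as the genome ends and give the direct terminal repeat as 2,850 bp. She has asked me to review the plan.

Her plan will find the repeat, but it cannot establish the exact length. In Ion Torrent libraries of Bacillus phages with long direct terminal repeats, a dominant read-edge peak can lie about 75 bp inside the true end, making the calculated repeat too short. Such a peak can match the coverage step and recur across isolates, so neither of her checks protects her. An accurate call at one end does not vouch for the other.

She needs to add run-off Sanger sequencing of both ends, as follows.

1. Confirm that reads bridge the contig ends, and locate the region of roughly double coverage where the assembler has collapsed the two repeat copies.
2. Match its boundaries to the strongest 5′ and 3′ read-edge positions, and treat these as candidates.
3. Design an outward-facing primer inside the repeat for each end, starting 150–250 bp from the candidate.
4. Sanger-sequence directly from virion DNA. This matters most, because it bypasses the library and lets the polymerase reach the physical end of the genome.
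5. In each trace, find where the signal roughly halves and Taq adds an untemplated A as it runs off the template. The last base before that A is the terminus.
6. Recalculate the repeat length from both confirmed ends.

Each trace should show both the drop and the extra A. Where neither appears, she should walk further out with another primer or report that end as unresolved. Simply adding 75 bp would not do, because the offset is approximate and the peaks do not tell her which end, if either, is affected.

I recommend that her draft describe 2,850 bp as a likely minimum, with either end possibly lying roughly 75 bp further out. She should reserve virion DNA now, order both primers once the assembly is ready, and submit the coordinates from the traces.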